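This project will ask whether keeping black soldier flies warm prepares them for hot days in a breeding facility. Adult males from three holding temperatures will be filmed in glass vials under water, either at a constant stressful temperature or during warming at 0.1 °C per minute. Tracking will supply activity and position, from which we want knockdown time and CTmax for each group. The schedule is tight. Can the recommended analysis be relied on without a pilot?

The natural first move is to check the tracker on the constant-temperature videos and apply that result everywhere. We will not, because bias can reverse between assays. In houseflies, automated last movement is early under constant heat but gives a high CTmax on ramps with the same threshold. It reads high on black soldier fly ramps too.

1. We will sum activity in 15-second bins, subtract the largest signal from motionless animals, and set negative values to zero. The biases occur even with this filter.
2. Most importantly, an observer will score some videos from every holding temperature in each assay. We will calculate automated minus manual values and, assay by assay, test for a method effect and a method-by-treatment interaction. Group relationships usually survive automation, but there are exceptions.
3. We will plot ramp activity against temperature and watch the footage behind any endpoint well past the collapse in activity. Temperature error is ramp rate times timing error, so ten minutes late adds 1 °C here.
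4. On ramps, we will also record the last crossing of the vial's midline and report how many flies never cross. On modest evidence, crossing reveals acclimation effects that last movement misses. Automated crossing reads low on ramps in this species, so it gets its own manual check. Differing definitions may explain part of that gap, so observer and tracker will both follow the body centre.

The error arithmetic and the paired comparison can be adopted without a pilot, since the comparison uses the project's own recordings. Overestimated last-movement CTmax is a sound working expectation, although it is established only for adult males in one water-bath setup. No numerical correction, and no assumption of equal bias across groups, can be trusted in advance.

We will therefore start filming and decide for each assay and endpoint afterwards. Agreement means using automated values. A uniform offset means reporting it and comparing groups only within that assay. An offset that changes with holding temperature means scoring manually.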